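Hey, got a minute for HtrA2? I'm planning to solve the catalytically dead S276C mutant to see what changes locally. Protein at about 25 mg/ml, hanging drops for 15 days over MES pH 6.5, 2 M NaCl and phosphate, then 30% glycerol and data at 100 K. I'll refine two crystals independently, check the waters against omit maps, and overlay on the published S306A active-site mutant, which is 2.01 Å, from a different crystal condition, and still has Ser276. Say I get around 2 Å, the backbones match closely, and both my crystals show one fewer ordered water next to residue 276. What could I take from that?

The main alternative to a mutational effect is that the water differs because the crystals grew in different conditions. Salt, pH and cryoprotectant can rearrange surface waters, and two crystals from one condition would share that bias. However, it would have to remove a water precisely beside the substitution while leaving the backbone unchanged. That is unlikely if neighbouring waters are conserved and the site is clear of lattice contacts. The mutation offers a more direct explanation, since sulfur is larger than oxygen and forms weaker hydrogen bonds.

A single water can also be a modelling choice at 2 Å. Similar resolutions, independent refinements and omit maps largely address this, provided the published water has convincing density and hydrogen-bonding geometry. The reference's S306A substitution is a further difference, but it is a small one that leaves Ser276 intact.

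The reasonable reading is that S276C preserves the fold and probably displaces or disorders a water held by the Ser276 hydroxyl. Report that water's contacts in the reference and the conservation of its neighbours. Loss of those contacts is a plausible hypothesis for the inactivity, although the structures alone would not establish that it is the cause.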